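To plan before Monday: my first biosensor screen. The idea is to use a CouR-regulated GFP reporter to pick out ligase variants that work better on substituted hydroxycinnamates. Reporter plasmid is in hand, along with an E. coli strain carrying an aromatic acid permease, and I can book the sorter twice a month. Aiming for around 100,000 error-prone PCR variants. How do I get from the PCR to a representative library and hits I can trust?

First confirm that CouR responds to the CoA esters of your substrates, because the screen depends on it. Compare wild-type ligase, an inactive ligase and no substrate by flow cytometry, with p-coumarate as the positive control. Titrate from about 10 µM to 1 mM and screen where wild type gives a low but measurable signal.

Permease plus leaky ligase may trap CoA as dead-end thioesters of trace acids in rich medium, selecting against active variants. This is untested for hydroxycinnamates, so compare uninduced colony recovery for both ligases in your permease strain on LB and defined medium. If wild type suffers, try defined medium and tighter repression, or add a weakly expressed CoA-releasing enzyme such as chalcone synthase to the backbone and recheck the signal.

Aim for two to four nucleotide changes per gene, tuning the rate through template amount. Clone into an unmutated, low-copy backbone compatible with the reporter, and electroporate a cloning strain. Count dilution plates, aiming for at least 100,000 independent clones, and sequence 10 to 20. Miniprep the pooled colonies and transform your permease strain carrying the reporter, getting a million transformants to preserve diversity. Freeze aliquots immediately.

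Sort at least a million cells, keeping the brightest 1 to 2% within a narrow scatter gate so you don't select for size. Regrow, collect dark cells without substrate to remove constitutive cheaters, then do a tighter positive sort. That takes three bookings, so freeze each pool.

Retest about 90 clones in plates, then reclone the best into fresh vector and host to exclude reporter and copy-number mutations. Confirm by HPLC or purified enzyme kinetics, since brighter cells may simply express more ligase.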